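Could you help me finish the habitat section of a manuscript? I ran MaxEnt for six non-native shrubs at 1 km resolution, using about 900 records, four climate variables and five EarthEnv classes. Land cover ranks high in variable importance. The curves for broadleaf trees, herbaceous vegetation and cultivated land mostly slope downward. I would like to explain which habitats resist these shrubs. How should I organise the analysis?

Hold off on resistance until you know what those slopes represent. An EarthEnv value reflects how well its source maps agree as well as how much cover exists. Disputed pixels lack a strong score in any class, so shrubs recorded there can produce downward slopes throughout, even for highly ranked variables.

1. List the direction of each important response for all six shrubs, and flag those with no rising class.
2. Make the decisive map by taking the largest land class score in every pixel. Use the full set of classes apart from open water, including those outside your five.
3. Lay it beside your predictions, and plot its values for presences against background. The background is your yardstick, as there is no standard cutoff.
4. If suitable areas have low maxima, report that they coincide with uncertain land cover, and omit claims about resistance or edges. Only ground data or independent, more detailed imagery can separate true patchiness from ill-fitting classes and mistakes.
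5. Rerun with climate only, then with canopy structure or productivity replacing land cover. Compare predicted area, overlap and AUC, because these substitutes are not proven improvements.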